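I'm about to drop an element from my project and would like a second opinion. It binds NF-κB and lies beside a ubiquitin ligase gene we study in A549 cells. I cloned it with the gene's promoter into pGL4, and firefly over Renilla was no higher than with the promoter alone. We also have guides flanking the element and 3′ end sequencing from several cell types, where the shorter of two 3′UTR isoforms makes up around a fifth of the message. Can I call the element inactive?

The scarce short isoform is the clue. A share below roughly 30% across most cell types suggests a weak proximal polyadenylation site. An enhancer can improve cleavage at such a site, yielding more mature mRNA without more transcription. Your vector's SV40 site already processes almost everything, so that improvement would be invisible.

1. Locate the proximal site in your sequencing data. Take about 100 base pairs around it, preserving the upstream and downstream processing elements. The whole 3′UTR would introduce stability effects.

2. Assemble four reporters with the native promoter. Your existing SV40 plasmids are A, without the element, and B, with it. Make C and D from them, respectively, by replacing the SV40 site completely with the proximal fragment. This swap matters most.

3. Transfect equimolar amounts and normalize to Renilla. B/A estimates the transcriptional effect, and (D/B)/(C/A) estimates the processing effect. Report the net output change, D/C, as well, since a drop in B alone inflates the processing ratio.

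4. Confirm any gain in RNA. Transfect linearized plasmids, treat the RNA with DNase, and reverse transcribe with random primers. Divide the qPCR signal downstream of the site by the signal within luciferase. This read-through should be lower in D than in C. Check that stability is unchanged with actinomycin D, and that the start site is unchanged with 5′ RACE.

5. Delete the element using your guides. Measure total mRNA and the ratio of long isoform to total, both at rest and after activating NF-κB with TNF. A deletion may matter only under stimulation, and isoforms can shift while total mRNA and protein barely move.

Direct evidence for this mechanism is narrow, and genome-wide support is weak, so your element may still prove inactive. For now, write that no transcriptional enhancement was detected and processing remains untested.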